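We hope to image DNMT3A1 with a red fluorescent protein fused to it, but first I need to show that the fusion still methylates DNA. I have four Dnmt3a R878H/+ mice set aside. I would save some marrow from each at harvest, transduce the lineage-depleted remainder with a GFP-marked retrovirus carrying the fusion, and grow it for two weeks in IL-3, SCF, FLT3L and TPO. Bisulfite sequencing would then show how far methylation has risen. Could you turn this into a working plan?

Give part of each mouse's cells an empty vector, and carry that culture beside the fusion for the full two weeks. Under your conditions, R878H/+ cells with no insert finish with more methylation at their hypomethylated regions than fresh mutant marrow. A rise over your harvest sample could therefore appear even if the fluorescent protein has disabled the enzyme.

Split each donor three ways, for empty vector, the fusion and untagged wild-type DNMT3A1. Transduce them together, feed them identically, and sort GFP-positive cells on the same day for bisulfite sequencing.

Compare your saved marrow with fresh wild-type marrow to define the hypomethylated regions, then score those regions in all twelve cultures. For each donor, calculate fusion minus empty vector, which is the gain you can attribute to the fusion. Untagged DNMT3A1 minus empty vector gives you the benchmark, and strong rescue stays evident above the background.

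Take the fusion forward to imaging if it clearly beats empty vector across your donors, and report that margin as its rescue.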